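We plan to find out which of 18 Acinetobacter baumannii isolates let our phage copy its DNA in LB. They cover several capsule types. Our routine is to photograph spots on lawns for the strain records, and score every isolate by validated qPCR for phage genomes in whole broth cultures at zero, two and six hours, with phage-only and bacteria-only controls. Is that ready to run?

Sorting candidates into active and inactive goes wrong when the score depends on something beyond the activity, because real positives can fail that extra hurdle. A protein drawn to mitochondria, for example, escapes an overlap score if it stops just beside them. With A. baumannii, the hurdle is usually plaque formation, which phages can fail despite replicating in broth.

Your score has no such hurdle. You measure the DNA itself, in the medium you care about, and the photographs exclude nobody. Neither lysis nor spread through agar is required for an isolate to register.

Go ahead as written, and call positives from the rise in genome copies over time zero, relative to your controls.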